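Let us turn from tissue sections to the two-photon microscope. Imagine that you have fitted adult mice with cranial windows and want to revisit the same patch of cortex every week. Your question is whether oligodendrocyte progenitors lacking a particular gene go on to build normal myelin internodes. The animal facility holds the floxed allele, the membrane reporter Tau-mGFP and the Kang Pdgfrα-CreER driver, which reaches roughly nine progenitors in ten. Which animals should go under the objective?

Most of you would combine all three. But following a cell requires telling it from its surroundings, and that combination can turn the cortex broadly green, whether you wait a week or a month, even after a single tamoxifen dose. Kang is clean with Rosa26-YFP, so remember that specificity belongs to the pair. The warning rests on one laboratory's experience, and neuronal recombination is only a possible explanation.

For your windows, use Tau-mGFP with the weaker Rivers Pdgfrα-CreERT2 driver. Before any surgery, examine sections at days 7 and 30, with vehicle and Cre-negative controls, and make sure GFP and PDGFRα staining reveals separate lineage cells. Some progenitors will be green themselves, so call a cell myelinating only when it bears internodes.

The price is that around half the progenitors may keep your gene. Assay deletion directly, and then test your conclusion histologically in Kang animals lacking Tau-mGFP. They drink EdU at 0.2 mg/mL for about 24 days, starting on day 7. Provided almost every progenitor is labeled, the density of cells positive for both EdU and CC1 tells you about new oligodendrocyte production.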